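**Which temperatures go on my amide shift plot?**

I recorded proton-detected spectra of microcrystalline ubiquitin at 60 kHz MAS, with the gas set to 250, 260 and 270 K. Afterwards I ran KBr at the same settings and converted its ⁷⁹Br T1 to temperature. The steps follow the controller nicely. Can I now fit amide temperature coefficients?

Such readings come from a T1 that changes only 0.5% per kelvin, while frictional heating need not stay constant. T1 can therefore follow the controller yet overstate the span by half, flattening your coefficients.

Measure the bromine shift too: T = T_ref − (δ − δ_ref)/0.025, drift-corrected and anchored at a known temperature under slow spinning. The two can differ by about 10 K.

Then run sealed neat methanol identically: T = 409.0 − 36.54Δ − 21.85Δ² (kelvin; Δ is the peak separation in ppm). Adopt methanol if either KBr span agrees within 2 K. Labs report mixed results, so check your probe.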